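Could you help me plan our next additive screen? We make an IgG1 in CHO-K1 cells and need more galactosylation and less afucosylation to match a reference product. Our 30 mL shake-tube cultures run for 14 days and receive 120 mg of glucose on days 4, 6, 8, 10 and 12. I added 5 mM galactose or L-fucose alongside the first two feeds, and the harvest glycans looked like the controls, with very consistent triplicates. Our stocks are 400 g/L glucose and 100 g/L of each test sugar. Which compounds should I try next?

Retest those two first, this time replacing part of the glucose with them. Small boluses on top of a full feed can make a useful sugar look inert, possibly because it stays scarce relative to glucose. Consistent triplicates cannot reveal this, since they all share the regimen. For now, record both sugars as inactive under that regimen only.

1. Define the doses by mass. With S as the usual glucose per feed and f as the fraction replaced, give f × S of test sugar and (1 − f) × S of glucose. Controls get glucose alone.
2. Try 10, 21, 42 and 83% galactose, and 8, 17, 33 and 67% fucose. If you combine them, initially stay below about 85% in total.
3. Divide each mass by its stock concentration. At 33% fucose, your 120 mg becomes 39.6 mg of fucose (396 µL) and 80.4 mg of glucose (201 µL). Give the mixture at all five feeds.
4. Track residual glucose, viability and osmolality, remembering that fucose supplies little energy. If glucose runs out, lower f, because routine top-ups would alter the ratio you are testing.
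5. Measure titer and glycans at harvest. Subtract high-mannose from total afucosylated glycans to obtain complex afucosylation, and only then normalize to controls. Fucose can lower both groups.
6. Pick the smallest fraction giving a useful shift at acceptable titer. For fucose, look near the middle of the range, as high levels can cost about a fifth of your titer without further benefit.
7. Confirm with your production line in pH-controlled bioreactors, where the shift may be considerably larger.

Results from other labs are mixed, and glucose competition is unproven because the evidence does not separate ratio from dose and timing. Check it by including tubes given identical test sugar amounts, on identical days, with the full 120 mg of glucose.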